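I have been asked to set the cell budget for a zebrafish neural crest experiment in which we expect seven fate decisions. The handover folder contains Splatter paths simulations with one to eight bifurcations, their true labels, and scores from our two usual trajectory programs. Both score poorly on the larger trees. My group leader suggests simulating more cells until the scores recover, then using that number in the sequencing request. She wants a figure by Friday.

That calculation assumes the errors come from sparse sampling. I first need to know whether the expression values still form the labelled tree. Nothing in Splatter's paths mode stops a later branch from running close to an earlier one, and this becomes commoner with each fork. Extra cells will not pull those segments apart, so I could end up budgeting to fix a simulation artefact. It could also handicap one program far more than the other.

I will start by colouring cells by true branch and looking for folds. For a number, I will take the share of nearest-neighbour links whose ends lie on branches that never meet at a branchpoint. It is an unvalidated indicator, so I want the pictures to agree.

I need that share for normalized expression and for each program's embedding. If contacts appear everywhere, I blame the simulation. If only one embedding has them, I blame the embedding. I will also vary the retained dimensions, allowing more for larger trees.

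Then I will graph the share against fork count, and accuracy against the share among trees of equal size. Only levels with few contacts go into the budget calculation. I will list the others separately.

That may leave nothing with seven forks. Either way, I need a second simulator, so I will run PROSSTT through the same checks, holding cells per branch constant across tree sizes.

On the clean trees, I will repeat the series at several sampling densities. Branch recovery gets normalized mutual information. Ordering along the longest true path gets gamma, which is concordant minus discordant pairs, divided by their sum.

Friday's figure will come from where those scores level off on well-separated trees of about the right size. I will favour one program only if both simulators support it, and mark the budget provisional if only one supplies suitable trees.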